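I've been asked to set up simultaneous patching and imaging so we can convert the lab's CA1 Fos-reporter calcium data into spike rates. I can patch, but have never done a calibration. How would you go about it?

I'd use loose-seal, cell-attached recordings under two-photon guidance, calibrating reporter-positive and reporter-negative cells separately. In slices, Fos-induced CA1 pyramidal cells give smaller transients per spike despite similar decays, so a shared calibration would probably undercount their spikes. Whether that holds in vivo with your indicator, and by how much, needs measuring. Avoid whole-cell, which washes out indicator. Match the lab's existing data in indicator, expression time, frame rate, power, pixels per cell and, if possible, behavioural state.

Use 4 to 7 megohm pipettes filled with ACSF and about 25 to 50 micromolar Alexa dye in a separable colour. Sort out access first, because a standard CA1 cannula blocks the pipette and you will need an angled approach or a window with an opening. Image the reporter before approaching, keep positive pressure low, and aim for a seal of roughly 20 to 100 megohms. Sample at 20 kHz and record the frame clock on the same digitiser, which saves a lot of alignment trouble.

Collect 5 to 15 minutes per cell, ideally with a few hundred spikes including singles and bursts. A sensible first target is 10 to 15 cells per group across at least four or five mice, interleaving the groups at the usual delay after induction. Discard cells whose baseline fluorescence or firing climbs after sealing, but keep healthy ones with spikes and no visible transients, since those misses are part of the calibration.

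Process the movies through the lab's normal pipeline. For each cell, measure single-spike amplitude, integrated ΔF/F per spike, decay, detection probability against spike count, and false positives. If responses are roughly linear, estimate the positive-to-negative firing ratio by dividing the groups' ratio of integrated ΔF/F per second by their ratio per spike. If the latter varies with burst size, report a range. Then fit a scaling for OASIS or retrain CASCADE, testing on held-out cells at the lab's usual noise levels. The key check is whether inferred rate divided by true rate differs between groups. If it does, use separate calibrations. Expect group averages to be much more reliable than individual cells' rates.

If awake recordings yield too little, anaesthetised mice are easier, though bursting changes. Slices at 32 to 34 °C with near-physiological calcium and evoked trains of one to ten spikes are good for practice and for comparing the groups, but transfer less well to absolute rates in vivo.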